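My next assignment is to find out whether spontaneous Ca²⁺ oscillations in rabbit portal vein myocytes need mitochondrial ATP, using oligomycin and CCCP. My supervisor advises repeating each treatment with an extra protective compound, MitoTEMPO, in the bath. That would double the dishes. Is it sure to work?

Without it, I could mistake inhibition by reactive oxygen species (ROS) for ATP loss. In K⁺-stimulated rat mesenteric arteries, yes, it works: oligomycin inhibits at least partly through ROS, and this antioxidant eases that inhibition while leaving CCCP's untouched. Rescue in rabbit vein isn't assured, and labs' results differ, so I'll check.

I'll run vehicle and both drugs with and without 10 µM MitoTEMPO, and measure total ROS. Whatever recovers beyond the antioxidant's own effect, I won't blame on ATP. Where inhibition lingers, I'll assay ATP.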